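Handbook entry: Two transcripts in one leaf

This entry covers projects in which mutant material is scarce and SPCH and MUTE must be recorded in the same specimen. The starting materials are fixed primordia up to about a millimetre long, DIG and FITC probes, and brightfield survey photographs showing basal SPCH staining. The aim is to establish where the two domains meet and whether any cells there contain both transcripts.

The usual approach is to develop two alkaline phosphatase colours and measure their intersection. However, precipitate detection can miss solitary SPCH cells outside the strong basal zone, reducing both the apparent domain and the overlap. Use tyramide amplification and confocal microscopy, as you should for boundaries of singly probed genes too.

1. Hybridize both probes together, with DIG on the harder target, because a FITC SPCH probe can fail where DIG works. Prepare sense controls.
2. Complete the stringency washes, quench with hydrogen peroxide and block. Endogenous peroxidase would otherwise deposit dye.
3. Apply mouse anti-DIG, then peroxidase-conjugated goat anti-mouse, washing after each to remove unbound antibody.
4. Develop with Alexa Fluor 488 tyramide. This amplification helps reveal isolated cells. Titrate from the kit's conditions, keeping sense controls blank.
5. Inactivate the first peroxidase so that it cannot create false double positives. Verify this with a control lacking the anti-rabbit conjugate.
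6. Apply rabbit anti-FITC, peroxidase-conjugated goat anti-rabbit and Alexa Fluor 594 tyramide, with intervening washes, to reveal the second transcript.
7. Clear and outline cells for two days with 1% Calcofluor White in ClearSee (10% xylitol, 15% sodium deoxycholate and 25% urea, w/v).
8. Mount in ClearSee and collect stacks from base to tip. Acquire channels sequentially to limit bleed-through.
9. Score clustered dots within cell walls, checking epidermal position in orthogonal views. Examine at least a dozen primordia, since each may contain only a handful of double positives.
10. Plot distance from the base divided by primordium length against primordium length. Repeat without any nondividing petiole, which shifts relative positions.
11. Swap labels before accepting a negative, to exclude label failure.

Evidence for missed domains is qualitative and narrow, so old photographs cannot be corrected numerically. Compare them with your stacks and retain them as surveys.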